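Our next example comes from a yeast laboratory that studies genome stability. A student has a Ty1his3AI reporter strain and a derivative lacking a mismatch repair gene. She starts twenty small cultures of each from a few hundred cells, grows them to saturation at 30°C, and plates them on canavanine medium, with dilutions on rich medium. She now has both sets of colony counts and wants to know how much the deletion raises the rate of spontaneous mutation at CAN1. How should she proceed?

She should run the standard fluctuation analysis on the counts she has. For each strain, she estimates m, the expected number of mutations per culture, by maximum likelihood, allowing for the fraction plated. She divides m by the final number of viable cells per culture and compares the rates with their confidence intervals.

Some of you hesitated over saturation because of the reporter. That worry belongs to experiments that count His+ cells produced by Ty1. Their share falls with doublings during regrowth, probably because Ty1 activity carries a cost, and apparent rates can be around sixfold lower in early stationary phase. For that measurement, you match doublings, harvest in mid-exponential phase, and plate without outgrowth.

But look at her plates. She selected for canavanine resistance, so the reporter is not her readout. Ordinary can1 mutants grow essentially as well as their neighbors until they meet the drug, just as the estimator assumes. Growing these cultures to saturation was appropriate, and she has nothing to repeat or correct.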